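Can extra protein make a real difference disappear? Some hepatitis B core mutants collect in the nucleus, unlike the normal protein. Supply viral polymerase generously and they tend to stay in the cytoplasm, resembling wild type, possibly because they are recruited into packaging complexes.

Likewise, a fluorescent reporter that cells should destroy unless a protective RNA is present will glow regardless when strongly expressed. Production probably exceeds the capacity for removal. In each case, oversupply narrows a contrast.

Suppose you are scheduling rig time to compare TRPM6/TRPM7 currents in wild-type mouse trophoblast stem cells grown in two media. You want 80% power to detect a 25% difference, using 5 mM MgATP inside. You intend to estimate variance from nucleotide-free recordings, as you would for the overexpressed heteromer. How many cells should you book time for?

This calculation imports an assumption from overproduced protein, where responses to regulators can flatten. Here the missing contrast is between solutions with and without MgATP, although why it goes missing is unresolved. Your real currents will be smaller, leak and noise will count for more, and you risk booking too few cells.

1. Allow for partial protection only. Native TRPM6 moves the IC50 from 1.5 to 3.2 mM, so expect about 30% of the current at 5 mM.
2. Interleave pilot recordings at 0 and 5 mM, matching free Mg2+.
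3. Measure at +80 mV after about 400 seconds.
4. Calculate cell numbers from the mean and variance at 5 mM.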